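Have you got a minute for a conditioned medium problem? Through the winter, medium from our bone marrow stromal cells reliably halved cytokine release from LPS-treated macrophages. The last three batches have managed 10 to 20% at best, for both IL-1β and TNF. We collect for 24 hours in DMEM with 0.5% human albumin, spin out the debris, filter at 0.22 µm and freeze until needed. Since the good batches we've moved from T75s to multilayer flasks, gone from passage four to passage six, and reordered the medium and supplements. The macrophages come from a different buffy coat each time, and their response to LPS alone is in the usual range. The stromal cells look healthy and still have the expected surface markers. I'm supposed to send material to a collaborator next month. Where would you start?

I'd start with the albumin, if it was reordered. Lots and suppliers differ in stabilisers, bound lipids and endotoxin, which can affect either cell type. Next come the multilayer flasks (gas exchange and medium volume per cell), then passage, since potency can fade while markers persist.

Thaw early cells and recreate the winter conditions in T75s, with leftover or alternative albumin. Alongside, change albumin, flask and passage individually, matching volume per cell. Test everything on the same two macrophage donors, including unconditioned medium with each albumin and any frozen winter batch. If the old albumin suppresses by itself, part of your effect wasn't stromal.

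For your collaborator, use passage four in T75s with the best albumin, and confirm potency before shipping.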